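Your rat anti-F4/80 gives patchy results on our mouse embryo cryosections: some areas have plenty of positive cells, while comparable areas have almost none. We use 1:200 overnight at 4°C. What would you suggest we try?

We would first suspect uneven fixation or uneven antibody access. F4/80 staining is sensitive to fixation, so overfixed regions can lose signal while an underfixed interior preserves cells poorly. Try fresh 4% PFA at 4°C for about 2 to 4 hours for embryos up to E12.5. For older embryos, open the body wall or dissect the organ so that fixative penetrates evenly. Your 1:200 overnight incubation is a reasonable starting point.

The quickest check uses the blocks you already have. Stain adjacent sections for F4/80 together with rabbit anti-Iba1, including fetal liver as a positive control if the embryos are E11.5 or older. If the gaps move between sections, the problem is on the slide. If they stay put and contain Iba1-positive cells, suspect fixation or low F4/80 expression in those cells. If both markers are absent from the same well-preserved areas, the distribution is probably real, since embryonic macrophages cluster around vessels and sites of cell death. PU.1 is a useful nuclear marker for confirming this. One exception is the brain's ventricular surface, where macrophages can detach from cryosections. If your gaps are there, try thick vibratome slices, re-embedded in agarose before staining to hold the cells in place.

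For gaps that move, air-dry the sections for 30 to 60 minutes, wash off all the OCT with three 5-minute PBS washes, and never let them dry afterward. Block for an hour in 5% serum from the secondary's host species. Use enough antibody to cover the tissue generously, usually 200 to 300 µl per slide, in a level, humidified chamber, and check for bubbles. Keep Triton at 0.1% or omit it, as the epitope is extracellular.

Where cells are present but faint, compare 1:50, 1:100 and 1:200 with a cross-adsorbed far-red anti-rat secondary, which avoids much of the blood cell autofluorescence. Include a no-primary control. For overfixed blocks, test a brief proteinase K treatment on spare slides, starting around 10 µg/ml for 3 to 5 minutes at room temperature.

If patchiness remains, try fresh-frozen sections fixed for 10 minutes in cold acetone, or send us the lot number and images of the co-stain.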